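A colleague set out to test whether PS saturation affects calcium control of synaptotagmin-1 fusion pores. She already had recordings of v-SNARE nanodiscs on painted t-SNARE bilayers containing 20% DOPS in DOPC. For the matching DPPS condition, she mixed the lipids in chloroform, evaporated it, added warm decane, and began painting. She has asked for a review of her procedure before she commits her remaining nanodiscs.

Most people would likewise reuse the painting recipe, then retreat to DOPS if it failed. However, DPPS is too insoluble in decane, and neither chloroform nor heat reliably keeps it dissolved. Any membrane she obtains may hold less than intended, while the retreat eliminates her variable.

She should remake both conditions from water. For DPPS, suspend 18.9 mg DOPC and 4.5 mg DPPS in 1 mL. Add 1 µL of t-SNARE liposomes to 5 µL, spot this on the aperture, and vacuum-desiccate the horizontal cup for 60 minutes. Mount it immediately and fill trans with 25 mM HEPES, 10 mM KCl, pH 7.4. Press the cup's top to unblock the hole, then fill cis with 25 mM HEPES, 100 mM KCl. Brush on plain decane to reseal. Exchange the cis buffer, and add nanodiscs once capacitance shows thinning and the baseline is quiet.

Incorporation is only inferred from function, so she should check that 0.5 mM free calcium stabilizes synaptotagmin-1 pores in DOPS but not DPPS, while synaptotagmin-7 still responds in DPPS.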